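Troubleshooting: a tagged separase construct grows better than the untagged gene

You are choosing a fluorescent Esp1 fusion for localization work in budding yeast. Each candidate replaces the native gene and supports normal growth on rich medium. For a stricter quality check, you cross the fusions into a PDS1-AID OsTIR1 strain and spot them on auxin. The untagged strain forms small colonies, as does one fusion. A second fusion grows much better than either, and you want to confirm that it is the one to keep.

Likely cause: the tag on the better grower weakens separase. Securin (Pds1) both restrains separase and helps it become active in the nucleus. If auxin removed all of it, rescue might suggest a particularly functional fusion. However, a degron can leave a tenth to a fifth of the protein, probably enough to activate separase but too little to hold it back. The cells then suffer from excess activity, which a damaging tag relieves.

What to do:

1. Follow Pds1 by immunoblot through a synchronous cycle in auxin to see how much remains.
2. Spot serial dilutions at 25°C with and without 500 µM indole-3-acetic acid. Adjust the dose until the untagged degron strain grows poorly but measurably.
3. Run the deciding control by giving that strain either centromeric wild-type ESP1 or empty vector. If extra ESP1 worsens growth on auxin, better growth means less separase activity. If it rescues, that reading does not apply. If nothing changes, the plates cannot yet rank your fusions.
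4. Add each fusion alongside wild-type ESP1, on a plasmid and in a heterozygous diploid homozygous for the degron. A weakened copy should do less harm than a normal one. Semi-dominance can occur with either weak or overactive copies.
5. Add auxin 30 minutes before G1 release and image labelled spindle poles every minute. Count elongation as premature if spindles pass 2 µm within 10 minutes of pole separation and 2.5 µm within 15 minutes. Settle disagreements by looking for a metaphase plateau. A weakened fusion should make premature elongation rarer.

If extra ESP1 is harmful, keep the fusion that behaves like the untagged gene. Retesting in pds1Δ will not settle the direction, because opposite changes in separase can both sicken the deletion. Support for this assay comes from phosphosite alleles in one background, so its use for tags depends on your own controls.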